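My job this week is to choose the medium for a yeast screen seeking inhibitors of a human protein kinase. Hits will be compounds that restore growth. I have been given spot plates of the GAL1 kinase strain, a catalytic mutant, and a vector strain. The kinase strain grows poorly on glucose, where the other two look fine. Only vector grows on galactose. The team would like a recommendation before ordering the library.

Most people would choose galactose for its stronger arrest. But if mutating the active site cannot rescue growth there, I doubt a compound will. Massive induction may make slight remaining activity sufficient, whereas promoter leak on glucose can supply just enough kinase to separate active from impaired enzyme.

I will therefore retest wild type against mutant and vector on glucose, using fresh, independent transformants at equal density, and verify mutant expression after brief induction. If only wild type lags, I will pilot the screen on glucose. My explanation is inferred, so I will check for rescue with a known inhibitor before we order.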